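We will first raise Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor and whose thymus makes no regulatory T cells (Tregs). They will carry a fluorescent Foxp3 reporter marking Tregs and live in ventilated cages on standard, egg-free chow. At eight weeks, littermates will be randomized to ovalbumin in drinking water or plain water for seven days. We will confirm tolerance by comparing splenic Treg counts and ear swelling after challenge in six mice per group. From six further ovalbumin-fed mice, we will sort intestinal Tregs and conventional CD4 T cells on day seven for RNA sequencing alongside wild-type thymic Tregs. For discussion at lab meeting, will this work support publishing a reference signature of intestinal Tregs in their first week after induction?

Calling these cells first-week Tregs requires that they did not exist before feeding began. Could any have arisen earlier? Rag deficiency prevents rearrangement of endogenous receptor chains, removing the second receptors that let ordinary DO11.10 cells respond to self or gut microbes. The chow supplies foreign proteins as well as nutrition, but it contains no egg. Does egg-free mean that nothing stimulates this receptor? T cell recognition is not perfectly specific, and those other proteins arrive daily in a tissue rich in TGF-beta and retinoic acid. Any cells converted that way might stay in the gut, where nobody plans to look in the control mice.

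I could argue just as well that such cross-reactions are too rare to matter, so logic will not settle it. The rest comes from limited experimental evidence on the line: untreated animals on standard chow can carry a high proportion of intestinal Tregs, with hardly any in the spleen. Purified diet tends to reduce them without eliminating them. The picture is mixed across labs, which makes this something to test in these cages.

I would tell the meeting that the first-week label is unsupported as things stand. Run flow cytometry on intestines from a few unexposed littermates first, and if Tregs are already established, profile newly converted cells from a traceable naive-cell transfer instead. I am confident that this check is necessary, although it may come back clear.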